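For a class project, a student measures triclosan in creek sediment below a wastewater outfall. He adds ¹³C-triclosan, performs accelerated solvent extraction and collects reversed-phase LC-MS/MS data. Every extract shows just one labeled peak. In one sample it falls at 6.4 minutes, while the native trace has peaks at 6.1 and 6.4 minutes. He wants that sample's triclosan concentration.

1. Match the native signal to the label first. Which area belongs in the ratio? He should confirm the 6.4-minute peak, divide its area by the labeled area and apply his usual calibration.

2. When would an earlier peak count too? It counts when analyte and label both transform, as 6'-OH-BDE 100 does, especially during accelerated solvent extraction. Each channel's parent and product are then added before dividing.

3. Does that apply here? No. His labeled triclosan shows nothing at 6.1 minutes, so including that peak would overstate the concentration.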